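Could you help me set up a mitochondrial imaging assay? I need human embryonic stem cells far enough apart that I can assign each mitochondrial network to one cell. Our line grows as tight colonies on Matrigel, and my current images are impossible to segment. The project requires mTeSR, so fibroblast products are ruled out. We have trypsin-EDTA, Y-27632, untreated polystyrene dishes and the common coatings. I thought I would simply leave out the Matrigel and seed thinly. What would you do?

Coat the dishes with poly-D-lysine and keep 10 µM Y-27632 in the mTeSR continuously. Blocking ROCK relaxes myosin II-dependent junctions, but the cells still need a workable pairing of surface and medium. With that dose in fibroblast-conditioned medium, sparse cells attach to untreated polystyrene and self-renew mostly separately. In mTeSR they fail to attach to it. Matrigel is also a poor first choice, since colonies can persist there at 10 µM.

Dissociate with trypsin-EDTA and seed about 10,000 cells/cm². Image on days 2–3 and passage every 3–4 days, because clusters form more readily on poly-D-lysine. Allow roughly a day and a half per doubling.

The evidence is from a single laboratory, so verify separation in your line. Find the fraction of Oct3/4-positive cells with linear E-cadherin at shared borders, scoring about 50–100 cells in at least five areas in three independent experiments, and compare with colonies. Confirm Nanog, three-germ-layer potential and colony recovery on inhibitor-free Matrigel. Keep the dose equal across your imaging groups, as it could itself affect mitochondria.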